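**Handout: What else is labelled?**

Deep in a young fly larva's brain, glia wrapped around the nerve fibres light up under moody-GAL4, a genetic tool meant for surface glia. Any gene silenced with it is silenced in both places.

In the mouse abdominal cavity, the "macrophage" protein CD115 also appears on apparent dendritic cells, which inflate macrophage counts. Both labels reach beyond the population they were named for, and only independent identification reveals it.

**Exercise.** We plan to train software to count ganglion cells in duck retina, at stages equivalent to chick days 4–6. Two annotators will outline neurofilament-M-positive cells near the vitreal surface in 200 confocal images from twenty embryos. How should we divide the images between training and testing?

**Solution.** One label supplies the identities in both sets. If other newborn neurons carry it, as the deep glia and dendritic cells carry theirs, the software will overcount while scoring excellently.

In early chick retina, precursors of all neuronal classes briefly display neurofilament-M and RA4, and some share the ganglion cells' shape and vitreal position. Suspect this in duck, and look for overlap with the amacrine marker AP2α before annotating. The chick remedy is to count Islet1-positive or Hu C/D-positive cells without Prox1. At the day 6 equivalent, also remove choline acetyltransferase-positive amacrine cells, which would otherwise qualify. Check this definition against Brn3a in duck, annotate with it, and then reserve whole embryos for testing.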